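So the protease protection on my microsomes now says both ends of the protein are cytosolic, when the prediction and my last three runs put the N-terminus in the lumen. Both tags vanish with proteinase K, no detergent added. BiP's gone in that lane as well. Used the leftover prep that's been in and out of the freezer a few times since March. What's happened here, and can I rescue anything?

Your microsomes have most likely become leaky from repeated freezing and thawing. BiP is lumenal and should survive proteinase K without detergent, so its loss means the protease got inside or BiP leaked out. That lane says nothing about topology, and your three earlier runs still stand, provided BiP was protected in them.

To check, spin an untreated aliquot at about 100,000 g for 30 minutes and blot the pellet and supernatant. Substantial soluble BiP indicates damaged vesicles. If it stays in the pellet, run old and fresh microsomes side by side with fresh buffers. Losing BiP in both points to detergent contamination, too much protease or digestion continuing after lysis. Titrate proteinase K over roughly 10 to 100 µg/ml for 30 minutes on ice, stop with 2 to 5 mM fresh PMSF, and transfer straight into boiling sample buffer.

You can't reliably reseal the old prep, so keep it for blot controls or glycosidase tests. If your N-terminal region has a glycosylation site, an Endo H shift would independently support a lumenal location without needing intact vesicles.

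For the repeat, make fresh microsomes and include untreated, protease alone, and protease plus 1% Triton X-100 lanes. Snap freeze the remainder as single-use aliquots in buffer with 250 mM sucrose and store at −80 °C.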